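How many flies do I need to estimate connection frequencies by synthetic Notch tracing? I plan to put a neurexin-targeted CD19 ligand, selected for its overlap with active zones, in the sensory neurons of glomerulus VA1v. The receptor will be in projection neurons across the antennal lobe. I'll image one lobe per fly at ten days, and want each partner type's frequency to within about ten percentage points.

**Best answer:** The usual objection, that two lobes from one animal aren't independent, doesn't apply with one per fly. What concerns me is that your calculation takes correct placement as proof of correct operation. When further conditions must be met, an early check overstates success, and replication preserves the bias. In Bacillus, almost every spore can retain a plasmid's resistance marker while many lack its fluorescent label, which must also be expressed and assembled.

Your overlap is like that marker: it leaves untested whether the ligand acts only at synapses. You could obtain tight intervals around connections that don't exist.

Neurexin-targeted ligand can light up projection neurons of other glomeruli despite good enrichment. Ligand lingering at nonsynaptic contacts is probably responsible. The evidence from other groups is mixed, so run a pilot before fixing your sample size. Include synaptobrevin and syndecan fusions, which have the better record for specificity, plus driverless controls. Use a membrane-bound reporter, and count labelled uniglomerular neurons whose dendrites fall outside VA1v. Drop any ligand that exceeds the control count, and repeat the test if you change ligand copy number. Then budget about 100 flies for 95% intervals of roughly ten points either way, using the ligand and dose that passed.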